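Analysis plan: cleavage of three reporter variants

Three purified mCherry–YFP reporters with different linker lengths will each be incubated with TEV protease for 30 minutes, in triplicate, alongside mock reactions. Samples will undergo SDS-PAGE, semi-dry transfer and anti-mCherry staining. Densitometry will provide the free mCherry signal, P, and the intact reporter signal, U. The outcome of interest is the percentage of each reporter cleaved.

Because free mCherry can be severely under-detected, P/(P + U) may understate cleavage fivefold or more. Evidence on the size of this error is sparse, so every membrane will carry equal amounts of fully cleaved and uncleaved reporter. We will calculate k = P(fully cleaved)/U(uncleaved) and report f = P/(P + kU). We will verify the estimates with an anti-GFP blot for the YFP fragment and with FRET loss scaled between the same standards. Any ratio lacking calibration or confirmation will be labeled a possible large underestimate.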